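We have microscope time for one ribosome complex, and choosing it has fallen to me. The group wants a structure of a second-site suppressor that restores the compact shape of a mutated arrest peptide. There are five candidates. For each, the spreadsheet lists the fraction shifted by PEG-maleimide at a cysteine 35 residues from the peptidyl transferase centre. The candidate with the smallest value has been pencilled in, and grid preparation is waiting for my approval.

This choice assumes that the smallest value marks the most compact chain. Yet residue 35 can be exposed even in compact chains, and exposed sites top out at a level peculiar to each construct. Extended chains can top out lower, so we could spend the session imaging a failed rescue.

Before approving grids, I want all five candidates, the wild type and the original mutant labelled under identical conditions at 20, 25, 30, 35, 40 and 45. I will widen any scan that lacks a floor or a plateau. For each construct, I will express the shifted fractions relative to its own outer plateau and note where they fall through one half. RNase release should make the protected sites reactive.

The microscope goes to a candidate whose crossing has moved outward from the original mutant's interval to the wild type's, whatever its absolute labelling. I will test arrest separately before we call it a functional rescue, because regaining compaction need not bring stalling fully back.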